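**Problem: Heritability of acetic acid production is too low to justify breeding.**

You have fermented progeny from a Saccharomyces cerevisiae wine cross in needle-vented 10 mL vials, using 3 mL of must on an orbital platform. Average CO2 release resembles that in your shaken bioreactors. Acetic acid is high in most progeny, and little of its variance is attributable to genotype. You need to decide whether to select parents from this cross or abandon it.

Variation among small fermentations depends on how the vials are incubated as well as on the yeast. Shaking inflates replicate variance, probably through oxygen uptake. Since broad-sense heritability is genetic variance divided by genetic plus residual variance, this can make a useful cross look worthless.

Extra replicates will not repair the concentrations. Although shaking usually reduces acetic acid in a 5 mL fill, at 3 mL it drives acetic acid and acetaldehyde far above their usual wine ranges of 0.2–0.6 g/L and 20–80 mg/L. Mean CO2 release can match shaken bioreactors regardless.

**Remedy:**

1. Assay acetaldehyde. If it is also broadly elevated, suspect aeration.
2. Try stationary vials containing 5 mL, the most repeatable format tested.
3. Check locally, as not every laboratory finds the same. Give four progeny six replicates per format and compare average within-strain coefficients of variation.
4. Referment all progeny at 24 °C in the least variable format, confirming residual sugar below 1.5 g/L.
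5. Recalculate heritability from the new data alone before judging the cross.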